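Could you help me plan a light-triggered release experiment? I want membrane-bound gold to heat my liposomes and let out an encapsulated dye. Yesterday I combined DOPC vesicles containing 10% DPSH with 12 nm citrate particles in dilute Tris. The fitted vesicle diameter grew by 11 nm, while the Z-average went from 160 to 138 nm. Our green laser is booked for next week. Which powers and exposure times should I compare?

Fix the attachment before choosing laser settings, because that falling Z-average suggests unbound gold. DPSH's phosphate gives the membrane a negative charge that keeps citrate particles away from its thiols. Rebuild the vesicles with DOPC, cationic DOTAP and DPSH (65:25:10 by mass), and verify a positive zeta potential. Stir 100 µL (3 mg/mL) into 220 µL of colloid (roughly 1 mM gold atoms) for two hours at room temperature. Begin irradiation once the Z-average exceeds that of bare vesicles by roughly 15–45 nm, with low polydispersity and no gold or aggregate peak.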